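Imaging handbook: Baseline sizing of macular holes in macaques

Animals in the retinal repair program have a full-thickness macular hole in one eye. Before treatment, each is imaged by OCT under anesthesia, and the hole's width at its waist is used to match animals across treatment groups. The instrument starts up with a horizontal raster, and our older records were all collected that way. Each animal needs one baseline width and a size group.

1. Acquire about 24 radial sections instead of relying on the raster. An oval hole can point any way, and horizontal lines that miss its long axis read low, however closely spaced they are.
2. Center the pattern manually on the hole and reject decentered scans, which can exaggerate ovality.
3. In the 1:1 µm display, select the meridian where the hole is widest. This choice matters most, because the size is defined in that direction.
4. Measure that section's narrowest gap, parallel to the pigment epithelium and clear of any operculum. This is the minimum linear diameter, and you should group animals by it without adjustment.
5. Divide the perpendicular section's gap by this value. A ratio near one means the hole is round and direction matters little.
6. Label older horizontal readings as approximate lower bounds, and flag those just under a group boundary, since they may belong above it.
7. Estimate our own offset by averaging radial minus horizontal readings in eyes scanned both ways, and check whether it changes with size. The human allowance of roughly 50 µm has limited support and may not suit macaques.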